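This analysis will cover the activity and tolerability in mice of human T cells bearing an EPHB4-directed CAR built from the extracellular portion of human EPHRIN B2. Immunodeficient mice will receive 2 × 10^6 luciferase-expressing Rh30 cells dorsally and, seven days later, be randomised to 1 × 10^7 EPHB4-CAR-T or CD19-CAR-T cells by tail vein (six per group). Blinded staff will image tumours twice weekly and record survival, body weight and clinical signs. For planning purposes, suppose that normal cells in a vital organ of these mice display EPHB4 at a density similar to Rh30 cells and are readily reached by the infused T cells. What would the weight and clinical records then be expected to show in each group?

A ligand-based CAR responds to any accessible cell bearing enough receptor that its ligand can bind. Toxicity could be hidden if human EPHRIN B2 failed to recognise mouse EPHB4, but the human and mouse ligands are nearly identical in their receptor-binding domains, and this pair binds across the two species. With tumour-like antigen density and ready access, the organ should be attacked by a dose of 1 × 10^7 cells.

The EPHB4-CAR-T group is therefore expected to lose weight and show hunching, ruffled fur and reduced activity, beginning roughly within days to two weeks of infusion. Some animals may reach humane endpoints even while their tumour signal falls. The CD19-CAR-T group has no corresponding target and should maintain weight and appear well over that period, declining later as tumours enlarge. Xenogeneic graft-versus-host disease usually takes several weeks and could affect both groups. Early illness confined to the EPHB4-CAR-T group will be read as on-target, off-tumour toxicity.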